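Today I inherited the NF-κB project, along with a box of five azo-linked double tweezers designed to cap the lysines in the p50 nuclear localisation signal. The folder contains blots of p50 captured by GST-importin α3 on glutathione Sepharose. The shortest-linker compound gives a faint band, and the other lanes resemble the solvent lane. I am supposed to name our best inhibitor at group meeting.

I can't name one yet. If the other four adsorb to Sepharose, these blots could hide their activity and flatter the short one. I'll check bait-free beads for retained colour and compound-dependent p50 capture.

For the ranking, I need fluorescence anisotropy. I'll mix 50 nM labelled signal peptide with 20 µM of each tweezer first, since displacing bound importin might fail. Then I'll titrate importin at constant peptide and tweezer concentrations. My score will be fitted apparent KD over uninhibited KD, and candidates I cannot resolve will share a rank.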